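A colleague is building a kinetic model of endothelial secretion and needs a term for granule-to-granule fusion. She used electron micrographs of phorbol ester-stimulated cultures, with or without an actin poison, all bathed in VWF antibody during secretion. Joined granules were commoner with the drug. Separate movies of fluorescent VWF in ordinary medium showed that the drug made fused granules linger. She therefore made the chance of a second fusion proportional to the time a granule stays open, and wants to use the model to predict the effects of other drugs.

The fitted term joins two different conditions. The lifetimes describe the drug alone, whereas the contacts describe drug plus antibody. With actin disruption alone, granules can remain open for over five minutes while neighbouring sites stay separate, so lifetime is insufficient to predict cumulative fusion. Adding antibody traps VWF and can take the cumulative share from around a tenth to around half. Those are rough guides from limited work with one cell type and stimulus.

Before refitting, she should cross drug and vehicle with antibody present or absent during stimulation. She should label all four groups after fixation with anti-VWF and 10 nm gold, without permeabilisation, and score the fraction of fused granules touching another in serial sections. Only the antibody-free difference belongs in the model as the drug's effect. Any extra difference with antibody is an interaction.

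She can also check fusion order in her existing movies, expecting lower estimates because emptied granules disappear. Stalled clathrin-mediated retrieval is the likelier mechanism, but she should test it before building it in.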